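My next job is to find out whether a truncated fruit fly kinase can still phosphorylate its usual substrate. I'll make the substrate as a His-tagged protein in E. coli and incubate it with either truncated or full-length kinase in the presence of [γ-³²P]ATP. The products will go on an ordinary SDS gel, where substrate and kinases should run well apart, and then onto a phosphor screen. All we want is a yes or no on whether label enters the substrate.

A protein purified from E. coli can already bear phosphate, even if it has no kinase domain. This causes trouble when the readout responds to all phosphate on the molecule, as a Phos-tag shift does. In that kind of assay I would test the preparation with alkaline phosphatase, treat it if a slow band moved, and measure the shift remaining at time zero.

My screen, however, detects only ³²P, and the sole source of that is the ATP I add. Anything the substrate picked up during expression is unlabelled. However it got there and wherever it sits, it cannot make a radioactive band. Occupied sites could matter for an absolute capacity measurement, but I'm only being asked whether transfer occurs. A phosphatase digestion and a second purification would be guarding against a false signal that this assay cannot give.

So the usual procedure will do:

1. I'll set up equal amounts of substrate with matched molar amounts of truncated or full-length kinase, the latter serving as my positive control.
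2. I'll add a substrate-only tube to reveal any contaminating kinase activity, and tubes of each kinase alone to locate autophosphorylation bands.
3. I'll start them all with the same magnesium and labelled ATP mix, following our radiation rules, and incubate them for the same time.
4. I'll stop them with SDS sample buffer, run the gel, and stain it to confirm substrate loading.
5. I'll dry and expose the gel, then align the image with the stain.

If the full-length enzyme labels the substrate and the truncation doesn't, I'll report no detectable activity under these conditions. If the truncation gives a substrate band absent from the negative controls, the answer is yes. I'm going ahead with the substrate as purified.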